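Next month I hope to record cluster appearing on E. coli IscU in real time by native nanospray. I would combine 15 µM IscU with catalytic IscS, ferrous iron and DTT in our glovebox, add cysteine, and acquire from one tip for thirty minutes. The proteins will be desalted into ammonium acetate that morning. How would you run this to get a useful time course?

Your reaction would be running in ammonium acetate, which inhibits this assembly and can make good proteins look slow. First compare otherwise identical anaerobic reactions at 456 nm in acetate, ammonium formate and Tris/NaCl, all measured at pH 8.0. Keep acetate only if it matches Tris/NaCl. If formate clearly beats acetate, start with this whole anaerobic recipe: 200 mM ammonium formate, pH 8.0, 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. If both lag equally, react in Tris/NaCl and exchange timed samples into acetate.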